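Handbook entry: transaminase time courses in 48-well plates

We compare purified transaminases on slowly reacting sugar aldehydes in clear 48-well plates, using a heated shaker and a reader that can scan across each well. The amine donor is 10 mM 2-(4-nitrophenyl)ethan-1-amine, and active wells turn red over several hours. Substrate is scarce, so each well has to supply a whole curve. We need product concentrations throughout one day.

1. Include blanks and 0.1–1.0 mM pyruvate standards containing enzyme and donor, all at the sample volume. Signal depends on volume per unit of film area, so a 96-well calibration will not transfer.
2. Seal with optically clear adhesive PCR film and read a baseline. Test for leaks, since wider wells may seal differently.
3. Shake film side down, with the liquid touching the adhesive. The red product is a precipitate that collects there as a transparent layer. Upright incubation leaves an opaque suspension that is only semi-quantitative.
4. At each time point, turn the plate upright and read through the attached film at 440 nm. Average nine positions to allow for uneven deposits.
5. Invert and resume shaking. Never resuspend the solid or change the seal, because the film holds the accumulated signal. Replacing it makes later readings too low.
6. Once the standards finish reacting, after about 24 hours, fit a line and calculate product as (blank-corrected absorbance − intercept) / slope. Verify linearity in this format, and report only values within that range.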